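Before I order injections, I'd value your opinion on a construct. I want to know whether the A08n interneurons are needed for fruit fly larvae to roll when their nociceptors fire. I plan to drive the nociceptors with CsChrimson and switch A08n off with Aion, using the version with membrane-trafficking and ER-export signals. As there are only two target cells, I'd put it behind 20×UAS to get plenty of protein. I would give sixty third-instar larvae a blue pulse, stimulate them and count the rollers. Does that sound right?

The part to change is 20×UAS. At that level, trafficking-enhanced Aion in A08n impairs larval nociceptive behaviour before any activating light, so your count would mix acute silencing with an existing deficit. The evidence is a single behavioural readout, but you lose little by acting on it, because 5×UAS is enough for inhibition after blue light.

Clone Aion-ts-mScarlet-ER into the 5×UAS vector pUAST-AttB and insert it at attP2. Rear larvae in darkness at 25 °C with 5 mM all-trans-retinal in yeast paste, and handle them under dim red light. Raise a matching group that lacks only the Aion transgene.

Stimulate the nociceptors and record rolling before either group receives the blue pulse. Then, as starting values, give 460 nm light at 0.08 mW/cm² for 30 s and retest. Reset with 595 nm light at 7 mW/cm² and test again. Leave 30 s of darkness between steps and score blind.

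Should the Aion larvae already roll less than the controls, try lowering expression further. Order the 5×UAS injection, and give all sixty larvae that initial test.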